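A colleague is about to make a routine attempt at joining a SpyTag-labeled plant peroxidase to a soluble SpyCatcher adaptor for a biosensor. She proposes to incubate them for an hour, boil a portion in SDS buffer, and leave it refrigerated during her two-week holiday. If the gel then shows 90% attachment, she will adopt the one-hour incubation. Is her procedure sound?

The weak step is the holiday. With SpyCatcher on tagged virus-like particles, keeping boiled samples for long periods exaggerates coupling, going by unpublished bench experience. Soluble partners like hers are untested, so she should allow for the possibility, since bonds formed after boiling look identical on a gel. Trusting the refrigerated tube would require agreement with a fresh aliquot, plus no conjugate in separately boiled partners mixed and refrigerated equally long. She should instead run the gel right after heating, before leaving, and adopt the incubation if conjugate accounts for 90% of the total peroxidase signal.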